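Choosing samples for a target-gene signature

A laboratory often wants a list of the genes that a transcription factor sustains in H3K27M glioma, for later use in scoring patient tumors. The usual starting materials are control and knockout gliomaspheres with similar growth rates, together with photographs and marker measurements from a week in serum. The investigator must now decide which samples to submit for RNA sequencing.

A useful signature depends on sampling the cells that remain stem-like. After one week, both genotypes are largely attached. Resistant controls may become evident only after a prolonged die-off, when floating spheres reappear.

Establish this phenotype before sequencing. Seed one million serum-naive cells per T25 in DMEM/F-12 containing 10% FBS and no B27 or growth factors. Preserve floating cells during feeding and leave the flasks unpassaged. At four to five weeks, count spheres in ten random fields per flask across three independent experiments. Genotypes that looked alike earlier may now differ sharply.

Take RNA at baseline, at day 3 for early transcriptional effects, and at week 10. For the final samples, collect the spheres first and lyse the adherent layer separately. Check the target protein, OLIG1 and FN1 in each fraction. Adherent controls can silence the factor, so sequencing only the monolayer may compare two populations that both lack it, while pooling dilutes the sphere signal.

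This behavior is documented in few lines. A control pilot should confirm regrowth before libraries are ordered.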